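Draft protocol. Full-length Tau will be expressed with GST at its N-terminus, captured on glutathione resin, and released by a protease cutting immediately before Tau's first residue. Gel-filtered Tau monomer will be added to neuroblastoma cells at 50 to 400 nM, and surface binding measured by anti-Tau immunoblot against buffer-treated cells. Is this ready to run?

Comments. A large fusion partner can change what a protein sticks to. GST, for example, restores recruitment of inactive Parkin enzyme to damaged mitochondria, probably by pairing its molecules. On Tau's N-terminus, the bulky enzyme APEX2 can instead abolish cell binding, apparently by covering a binding region.

Either effect requires the partner to be attached during binding. Here GST stays on the resin, and the cells receive Tau with its native end free. The protocol can proceed.

1. Cleave and collect the monomer as written.
2. Incubate with cells for 30 minutes at 4 °C without serum.
3. Wash cold, blot, and subtract the signal from buffer-treated cells.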